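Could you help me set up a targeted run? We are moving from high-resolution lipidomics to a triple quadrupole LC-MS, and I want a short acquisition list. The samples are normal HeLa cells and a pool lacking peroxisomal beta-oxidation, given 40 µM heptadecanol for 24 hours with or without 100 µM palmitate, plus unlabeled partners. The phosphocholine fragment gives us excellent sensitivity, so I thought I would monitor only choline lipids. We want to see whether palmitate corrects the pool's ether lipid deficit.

Add phosphatidylethanolamine (PE) transitions before you inject. A list limited to phosphatidylcholine (PC) would probably show an unchanged mutant and a marked decline in normal cells, even if the mutant's ether PE synthesis had almost completely recovered. That difference originates in the cells, so greater sensitivity cannot fix it.

Acquire PE(O-39:7) as the deciding signal and PC(O-37:4) as a companion, spiking in PE(14:0/14:0) and PC(14:0/14:0). Include PE(O-37:5) and PE(O-39:6) for corroboration. Verify peak identities on your high-resolution instrument, since diacyl lipids can share these nominal masses, and make sure the markers build up over labeling time.

Divide each area by its class standard's area, multiply by the amount spiked, and express it per mg protein. Subtracting the unlabeled partner gives net synthesis in arbitrary units.

Call the deficit corrected to the extent that the pool's PE value climbs from its own baseline toward normal cells, both with and without palmitate. Do not merge the channels, as that blunts the climb and lowers the target. Other doses and times are untested, so reexamine both classes if you change either.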